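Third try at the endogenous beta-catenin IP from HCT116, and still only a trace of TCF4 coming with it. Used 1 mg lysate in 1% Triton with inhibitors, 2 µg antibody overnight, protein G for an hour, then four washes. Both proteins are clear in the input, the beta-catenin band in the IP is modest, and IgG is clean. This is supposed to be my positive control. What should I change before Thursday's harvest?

You're probably capturing too little of the right beta-catenin. Much of it is cadherin-bound, and Triton lysis can leave the TCF4-bound pool on chromatin.

On Thursday, isolate nuclei and extract for 30 minutes in 300 mM NaCl with Benzonase and 2 mM magnesium chloride, without EDTA. Dilute to 150 mM salt, clear, and use 0.5 to 1 mg with 4 to 5 µg antibody. Wash three times briefly in 0.1% NP-40.

Check the epitope beforehand, since antibodies against the armadillo repeats can compete with TCF4. A C-terminal one is safer. Blot the unbound fraction too, as plenty of leftover beta-catenin means capture is limiting.

Run a reciprocal TCF4 (TCF7L2) IP alongside as your fallback. It often looks better, because only a small share of beta-catenin carries TCF4.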